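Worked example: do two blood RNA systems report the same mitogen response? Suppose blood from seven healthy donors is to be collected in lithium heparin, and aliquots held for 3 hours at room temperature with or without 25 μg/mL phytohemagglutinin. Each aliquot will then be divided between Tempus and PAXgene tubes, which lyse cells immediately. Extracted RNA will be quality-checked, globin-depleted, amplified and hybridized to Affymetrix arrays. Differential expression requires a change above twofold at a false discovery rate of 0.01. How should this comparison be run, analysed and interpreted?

Because each aliquot is split between systems, agreement should mean that both report the same response. Process the 28 samples in balanced batches, then compare stimulated with unstimulated blood within each system, pairing by donor and applying the stated thresholds. Plot the two sets of log fold changes against each other and test for a system-by-treatment interaction. List overlap alone understates agreement, because genes near a cutoff can fall on either side.

Could the heparin step mislead us? Anticoagulation and three hours outside the body can shift some transcripts. However, stimulated and control aliquots share that exposure, and both tube types receive the same blood afterwards. The background shift is subtracted in each contrast and cannot give the systems different starting material. Immediate lysis at the draw would also make stimulation impossible.

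The comparison is therefore valid. Closely correlated fold changes, with a slope near one and few interactions, mean that the systems report the same phytohemagglutinin response, while reproducible departures point to differences in stabilisation or extraction.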